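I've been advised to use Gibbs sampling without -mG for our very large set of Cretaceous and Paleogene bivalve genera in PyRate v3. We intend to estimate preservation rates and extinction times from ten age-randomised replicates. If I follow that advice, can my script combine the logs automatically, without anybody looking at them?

Keep the settings, but no, don't combine the logs unseen. The advice is sound because Gibbs sampling with -mG gives sporadic jumps, even far into a run, on some large bivalve genus datasets. With the flag removed, its preservation rates and origination and extinction times are virtually those of Metropolis-Hastings.

A less certain problem is that replicates may each look steady while giving very different preservation rates. Whether that comes from poor mixing or from their different sampled ages is unsettled, so you can't count on removing -mG to cure it.

Have the script run 10 million iterations per replicate, remove 10% as burn-in, and extend any chain until its effective sample sizes exceed 200. Then have it draw every complete trace, plus one figure showing all ten preservation curves, and pause.

Look for late steps and for bins where the curves separate widely. If they do separate, launch the two most distant replicates again with different seeds on their existing ages. Disagreement now shows failed convergence, however smooth the traces, while agreement points towards age sensitivity. Let the script pool only after you have approved those plots and any reruns.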